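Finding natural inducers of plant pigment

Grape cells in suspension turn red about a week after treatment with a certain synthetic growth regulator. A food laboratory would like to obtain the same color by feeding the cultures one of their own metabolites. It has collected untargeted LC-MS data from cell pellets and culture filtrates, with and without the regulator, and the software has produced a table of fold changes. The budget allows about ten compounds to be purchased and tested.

Buying the ten largest increases is a poor use of this budget. Many responses to a regulator have nothing to do with pigment. Moreover, a pellet contains what was made or taken up, minus what was consumed or exported. A secreted inducer may fall in the pellet while remaining too dilute to enter the filtrate's peak table.

The most valuable addition is a comparator, a compound that shares the regulator's structure or target but leaves cultures pale. Confirm that it reaches the target, since otherwise it filters out little of value. Profile pellets and filtrates from baseline, vehicle, regulator and comparator cultures together, at a time before reddening chosen from a pilot time course of pigment gene expression. Where data already exist, a small targeted follow-up will serve.

Remove medium ingredients and changes shared with vehicle, retaining significant increases and decreases. Compare the three treatments by ANOVA and Tukey's test. First place goes to metabolites for which the regulator differs from both controls while the comparator resembles vehicle. Other regulator–comparator differences come second, and shared responses come last, however large.

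Next, integrate each candidate in the raw filtrate files by mass and retention time, with no intensity threshold. Promote any that rise there, even if they fall in the pellet. An undetectable candidate remains eligible.

Feed the exact leading molecules at several doses, measuring pigment and viability. Close relatives can differ completely in activity, so class representatives are suitable only for lower ranks. Compare any hit with its structural neighbors and breakdown products. Establish production by measuring its biosynthetic enzyme and tracing a label in each building block, since a large internal pool can swamp one label. Exclude cell rupture before claiming secretion.

Evidence for this strategy is thin and comes from animal cells. Many decreases will reflect consumption or reduced synthesis, which the tracing helps to reveal.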